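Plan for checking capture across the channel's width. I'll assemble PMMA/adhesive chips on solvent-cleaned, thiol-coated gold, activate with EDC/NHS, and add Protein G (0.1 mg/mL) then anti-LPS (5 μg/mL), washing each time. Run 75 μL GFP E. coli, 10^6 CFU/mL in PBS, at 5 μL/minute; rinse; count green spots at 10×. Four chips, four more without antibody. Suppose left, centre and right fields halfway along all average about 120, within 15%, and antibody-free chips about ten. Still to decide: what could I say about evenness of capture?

My first question is whether the green spots are really bacteria, since dust or adhesive fragments can fluoresce, and a uniform scatter could make patchy capture look even. To do that, debris would have to supply much of the 120. The antibody-free chips share the same materials and processing yet show only about ten, including nonspecifically stuck cells. That is roughly 8% of the signal, leaving about 110 antibody-dependent spots per field.

I also wonder whether saturation could flatten the counts. But only about 75,000 cells enter, and 120 micron-sized bacteria cover a tiny fraction of a 10× field. Neither a full surface nor merging spots is plausible, so a substantial difference across the width should show up.

I would therefore say that capture is mostly antibody-dependent and even across the sampled width, to within about 15%, halfway along the channel under these flow conditions. Counting noise alone is about 9% for a single field of 120, so I wouldn't read a pattern into the small differences. I would keep the claim to those positions, since the inlet, outlet and strips right against the walls weren't measured.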